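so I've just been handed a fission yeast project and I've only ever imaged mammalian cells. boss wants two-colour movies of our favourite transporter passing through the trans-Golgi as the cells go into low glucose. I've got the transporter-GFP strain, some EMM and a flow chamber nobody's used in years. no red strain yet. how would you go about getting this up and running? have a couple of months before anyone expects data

Start the red strain now, as it's the slowest step. I'd use Sec72-mCherry, a standard pombe trans-Golgi marker. Request it from a lab or NBRP Yeast and cross it in, or tag it in your GFP strain by PCR targeting, allowing three to four weeks. Sec72 is peripheral and could disperse in low glucose, so test that early. Anp1-mCherry is a membrane-anchored fallback, though it marks earlier cisternae.

Meanwhile, practise with the GFP strain. Grow it at 30°C in EMM with any required supplements, keeping the OD600 below 0.5. Leak-test the chamber with new tubing, and time the medium exchange with dye. Coat the glass with 1 mg/mL soybean lectin, let cells settle for ten minutes, then switch from 2% to 0.08% glucose. You'll need glucose-free EMM to make that, as standard EMM already contains 2%. If the chamber misbehaves, several quick washes in a coated glass-bottom dish will do.

Use a 100x oil objective, ideally on a spinning disc, with low laser power, 100 ms exposures and 0.5 µm steps. Cisternae move and bleach quickly, so take stacks every three to five seconds for a few minutes, choosing a fresh field for each time point.

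Aim for pilot movies by week six, including a 2% to 2% switch to reveal flow or light artefacts.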